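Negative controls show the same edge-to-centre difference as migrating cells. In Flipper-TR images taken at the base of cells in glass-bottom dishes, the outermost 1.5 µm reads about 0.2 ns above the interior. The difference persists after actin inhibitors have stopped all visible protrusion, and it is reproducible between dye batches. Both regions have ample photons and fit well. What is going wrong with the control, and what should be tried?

Your control is probably fine, and the trouble is the 1.5 µm band. On glass, the outer 1 to 2 µm reads high even at retracting or arrested edges. The likely reason is that the optical section there includes unattached membrane, which reads roughly 0.25 ns above attached membrane. Edge minus centre therefore shows a difference with or without protrusion.

In your existing images, plot lifetime against distance from the edge in 0.5 µm bins, separating front and rear by edge motion. Expect a roughly linear decline over 10 µm or more behind protrusions, whereas rear and inhibited profiles should flatten within a few micrometres. Discard that rim width everywhere, starting with 2 to 3 µm, and fit each cell's slope out to about 10 µm. Thin lamellipodia can mix both membranes further in, so check that moving the cutoff 1 µm inward barely changes the slope. A roughly twofold intensity step where the lifetime rises is a useful clue to mixing.

To check the geometry, take z-stacks soon after staining, with the pinhole at one Airy unit or less, and compare upper and lower membranes where you can resolve them. Mask out vesicles, since internalised dye has a shorter lifetime.

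If controls still slope beyond the rim, check with phalloidin what your inhibitors left, then compare spread cells with rounded ones settled on PLL-PEG glass, measuring those around the equator. You can also dilute the medium by half with water, keeping the dye concentration constant, and follow the same cells to see whether both regions respond to tension. If you suspect lipid composition, see whether mild cholesterol depletion changes the profile, bearing in mind that it also affects mechanics.

For the migration question, I'd also compare front with rear within each cell, using matched regions about 10 µm deep at the same height, so the rims roughly cancel. Untreated, unpolarised cells on circular fibronectin patterns make a good negative control for this, since opposite edges should match. Include cells heading in different directions, because Flipper excitation depends on polarisation. Asymmetry beyond that control is what you can associate with migration, and I'd call it a lifetime difference until tether measurements support tension.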